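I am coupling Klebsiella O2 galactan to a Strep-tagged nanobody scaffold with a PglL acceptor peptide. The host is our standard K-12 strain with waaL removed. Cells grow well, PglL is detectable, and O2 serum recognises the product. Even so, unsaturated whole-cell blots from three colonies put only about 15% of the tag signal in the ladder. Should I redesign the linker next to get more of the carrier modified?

I would test a host change before redesigning the protein. Your strain cannot make its own O-antigen, but deleting waaL left the rest of that machinery in place. Those genes can sharply limit PglL coupling of O2 galactan, possibly by competing for precursors, although the cause is unproven. They are tolerated in some systems, so your low measured conversion is the reason to act.

Confirm that the wbbH-wbbL region is present, replace all five genes by lambda Red recombination, and remove the resistance cassette. Leave wecA and the precursor supply genes intact.

Transform both strains with your current plasmids. At an OD600 of 0.6-0.8, induce with 1 mM IPTG for 10-12 hours at 30 °C, including a control without PglL. Score background-subtracted ladder signal as a share of ladder plus unmodified carrier. Measure purified conjugate sugar per litre as well, so that weaker carrier expression cannot pass for success.

Most of the carrier may become modified, with around ten times the sugar yield, but that is unverified for your scaffold. Otherwise, investigate glycan supply and expression balance next.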